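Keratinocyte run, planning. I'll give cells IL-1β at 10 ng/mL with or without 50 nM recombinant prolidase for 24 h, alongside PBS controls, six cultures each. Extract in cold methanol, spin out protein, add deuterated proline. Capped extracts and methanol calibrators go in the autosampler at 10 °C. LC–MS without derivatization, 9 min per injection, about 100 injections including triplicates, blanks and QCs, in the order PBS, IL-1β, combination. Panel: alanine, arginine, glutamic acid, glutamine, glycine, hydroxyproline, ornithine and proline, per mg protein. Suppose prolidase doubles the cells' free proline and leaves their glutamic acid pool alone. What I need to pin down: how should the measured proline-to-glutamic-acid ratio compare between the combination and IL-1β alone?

Doubling proline at constant glutamic acid doubles their true ratio. Protein normalisation and solvent evaporation cancel within each sample, while constant differences in recovery or response cancel between groups. A distortion therefore has to affect the two amino acids differently and also differ between treatments.

Storage could do this because treatment follows injection order. The run lasts about 15 hours, with the combination measured roughly four to five hours after IL-1β alone. Glutamic acid can cyclise to pyroglutamate or form methyl esters, and glutamine can deamidate to replenish it. However, raising the apparent effect from 2 to 2.5 would require an additional 20% loss of glutamic acid over that interval. These reactions generally need heat, strong acid or base, or active enzymes to proceed that quickly. In deproteinised, unacidified methanol at 10 °C, changes should be small. Precipitation likewise makes continued proline release by carried-over prolidase unlikely.

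Instrument drift is the other candidate, since deuterated proline corrects proline better than it corrects glutamic acid. As a rough allowance, 5 to 10% differential drift between adjacent blocks would move the result only to about 1.8 to 2.2. QCs spread through the run would reveal anything larger, and interleaving the groups would remove the link with treatment at no cost.

The measured proline-to-glutamic-acid ratio should be about twice as high with the combination as with IL-1β alone.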